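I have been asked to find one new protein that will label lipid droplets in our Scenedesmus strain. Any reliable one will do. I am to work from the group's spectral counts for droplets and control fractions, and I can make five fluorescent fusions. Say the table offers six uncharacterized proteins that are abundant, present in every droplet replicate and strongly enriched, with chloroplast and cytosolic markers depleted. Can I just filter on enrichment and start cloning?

What would that filter cost me? It can throw away a real droplet protein. The major droplet protein of Lobosphaera incisa is plentiful in the droplet fraction and essentially unenriched over the controls, yet its fusion goes to droplets in tobacco pollen tubes. If I were compiling an inventory, or were short of good candidates, I would let high abundance earn a test too, especially for anything resembling a coat protein.

But I need only one label, and I already have more abundant, enriched candidates than I can clone. Overlooking another droplet protein takes nothing away from that goal. Those candidates, together with the depleted chloroplast and cytosolic markers, also give me no reason to doubt the separation.

I still need images, since enrichment does not establish where a fusion will go. I will apply the enrichment filter, clone the five most abundant survivors and compare each with a neutral lipid stain in our own strain. The one that labels droplets most cleanly will be our marker.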